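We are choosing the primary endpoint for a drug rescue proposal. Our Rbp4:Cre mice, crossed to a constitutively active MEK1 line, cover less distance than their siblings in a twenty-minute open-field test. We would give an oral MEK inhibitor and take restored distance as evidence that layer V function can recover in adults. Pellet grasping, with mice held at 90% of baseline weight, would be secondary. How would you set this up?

Restored distance would not establish cortical recovery. Your cross also activates MEK1 in the liver and enlarges it, and liver disease can itself make mice less active. An oral inhibitor could therefore help without acting on the brain. Whether the liver explains your phenotype is still an open question.

Begin by checking a few mutants and siblings for liver recombination and relative liver weight, and add a rotarod test. Then deliver Cre-dependent active MEK1 locally by virus into the cortex of mice carrying only Rbp4:Cre. Adopt distance as a layer V endpoint only if that manipulation lowers it, and test rescue in those animals.

For grasping in the genetic cross, abandon the weight target, since even that much restriction can be fatal. After a week of sucrose pellets at home and two days each of habituation and shaping, give every group one 5-minute session daily following 2-4 hours without chow. Pilot the shortest fast, including under drug treatment. Examine the mice daily, and suspend fasting and involve a veterinarian at any sign of illness.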